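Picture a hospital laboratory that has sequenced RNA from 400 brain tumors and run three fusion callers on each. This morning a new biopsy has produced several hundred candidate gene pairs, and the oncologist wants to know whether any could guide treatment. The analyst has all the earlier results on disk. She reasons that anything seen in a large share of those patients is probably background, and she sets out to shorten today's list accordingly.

Ask her what "seen" means. Suppose one program often misaligns reads between two genes that also form a real driver. If any report counts, that pair looks common. Today all three programs find it in a patient who really has it, and her filter throws it away. Splitting the archive by diagnosis is unlikely to help, because such errors cross diagnoses.

So she should record who reported what, and take the vote first. A pair qualifies, today or in the archive, when two of the three programs find it in the same sample. Its frequency is the number of qualifying patients over 400. Those solitary errors now contribute nothing.

She can start by rejecting frequencies above 10%, as long as real drivers are much rarer, while sparing known pathogenic pairs with two votes. She should also tally each program separately, which shows whose vote to distrust and whether two share an error.

These tallies are a logical repair with limited testing behind them. Before trusting yours, hold out confirmed cases and see whether they survive without special protection.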